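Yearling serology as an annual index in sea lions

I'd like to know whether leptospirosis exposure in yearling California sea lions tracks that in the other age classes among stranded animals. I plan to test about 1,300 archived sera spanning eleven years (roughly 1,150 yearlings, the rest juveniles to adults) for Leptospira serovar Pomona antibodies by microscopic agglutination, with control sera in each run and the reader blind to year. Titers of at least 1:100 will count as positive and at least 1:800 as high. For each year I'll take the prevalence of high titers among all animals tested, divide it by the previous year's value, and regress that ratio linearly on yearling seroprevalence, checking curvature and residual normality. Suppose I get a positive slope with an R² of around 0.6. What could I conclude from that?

Yearlings make up about 88% of your sera, so high-titer prevalence among all animals is essentially high-titer prevalence among yearlings. Every yearling at 1:800 or above is also positive at 1:100. The same animals therefore drive both your predictor and the numerator of your response.

That overlap is enough to explain the result. A year with many seropositive yearlings will tend to have many high titers and a large ratio, whatever the older animals are doing. Dividing by the previous year does not remove the link. As a rough guide, if annual values fluctuate independently, a value and its change from the previous year share an expected R² of about 0.5. Your ratio will not behave identically, but 0.6 from only ten points could readily arise with no agreement between age classes. Blinding, control sera and residual checks do not address this.

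You could conclude only that yearling seroprevalence tends to be high when high titers, mostly in those same yearlings, have risen. It would not show that yearlings track the other classes.

Instead, compare yearlings with non-yearlings directly, using the same titer threshold in the same year, for example by binomial regression of older animals' serostatus on yearling seroprevalence, allowing for extra variation between years. With only about 14 older animals per year, that estimate will be imprecise, so add older animals' sera if the archive allows.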